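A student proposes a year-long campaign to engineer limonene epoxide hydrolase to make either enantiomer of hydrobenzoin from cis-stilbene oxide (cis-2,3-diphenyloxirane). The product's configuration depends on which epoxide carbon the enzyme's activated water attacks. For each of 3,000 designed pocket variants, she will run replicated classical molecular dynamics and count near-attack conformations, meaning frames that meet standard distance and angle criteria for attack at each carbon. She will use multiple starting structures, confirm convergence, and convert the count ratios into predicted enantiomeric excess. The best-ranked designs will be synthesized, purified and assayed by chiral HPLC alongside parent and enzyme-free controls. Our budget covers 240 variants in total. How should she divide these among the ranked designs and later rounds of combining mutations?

Let's start with what the HPLC will report, which is the relative rate of attack at the two carbons. Each rate depends on how often the reactants line up and on how readily they cross the barrier from there. Her counts estimate the first part, so the ratio predicts selectivity only if a qualifying frame is about equally reactive at either carbon.

Poor sampling could spoil the counts, but she has replicates, different starts and convergence checks. Background hydrolysis could dilute the excess, but the enzyme-free control would reveal it. Could one carbon simply be more reactive? The substrate is meso and both carbons are benzylic, so at first the barriers seem to cancel.

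That equivalence holds for the free molecule averaged over its conformations, though. As the epoxide opens with acid assistance, the attacked carbon develops some positive charge, and its phenyl ring stabilizes the transition state only when suitably aligned with the breaking bond. The two cis phenyls crowd each other, and a tight pocket can hold them at different twists. Two frames with identical water distances and angles could then have quite different barriers. At room temperature, about 1.4 kilocalories per mole changes a rate tenfold, enough to reverse a respectable predicted preference.

Worse, her mutations reshape the very pocket that sets those twists. The error could change from variant to variant, so calibrating against the parent would not remove it, and neither would longer simulations. I think this is a serious risk, although I cannot say the ranking will fail. Counts may still succeed where a pocket excludes one approach altogether.

So I would have her simulate only a few hundred designs initially and make 40, spanning strong and weak predictions for both enantiomers. She should compare measured selectivity with both the counts and QM/MM barriers for about a dozen active variants with differing phenyl twists. The other 200 stay unspent until then. Roughly 80 go to designs chosen by whichever score held up, or to neighbors of measured hits if neither did, and 120 go to combining mutations.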